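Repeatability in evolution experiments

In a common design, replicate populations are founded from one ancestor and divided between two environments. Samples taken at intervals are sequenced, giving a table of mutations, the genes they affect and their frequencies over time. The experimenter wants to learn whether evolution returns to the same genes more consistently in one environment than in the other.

Count each mutation's detections within its population before assigning genes. Build one gene set from all mutations and another from those seen at two or more time points. For both versions, compare the environments' mean Jaccard similarity between replicates, |A∩B|/|A∪B|.

Unshared genes from single sightings enlarge only the denominator, which can create an apparent treatment difference. Neither a frequency threshold nor subtracting chance overlap reliably removes this effect. If filtering closes the gap, and the less similar treatment loses more genes, transient mutations probably explain it. Present both results, resting conclusions about lasting change on the filtered sets.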